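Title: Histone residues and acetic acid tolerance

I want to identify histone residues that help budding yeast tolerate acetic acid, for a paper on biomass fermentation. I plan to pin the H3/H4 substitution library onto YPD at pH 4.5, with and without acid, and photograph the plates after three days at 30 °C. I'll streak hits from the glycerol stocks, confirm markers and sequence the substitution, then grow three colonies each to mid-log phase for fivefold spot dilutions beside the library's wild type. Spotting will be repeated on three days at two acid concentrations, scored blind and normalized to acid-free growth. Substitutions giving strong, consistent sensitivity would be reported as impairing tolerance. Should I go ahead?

We need two things for this claim: the plates must measure acetic acid sensitivity, and that sensitivity must come from the histone substitution. At pH 4.5, roughly two thirds of the acid is undissociated and can enter cells, so the stress is appropriate. With both sets of plates at that pH, external acidity is accounted for. Many histone mutants grow slowly anyway, but normalizing to acid-free growth largely handles this, and mid-log spotting at two concentrations should remove pinning and inoculum artifacts.

Could the library's markers or histone gene dosage affect tolerance? They could, but its own wild type shares those features. A misplaced or contaminated well is also unlikely to survive streaking, marker checks and sequencing.

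Now let's trace where the confirming colonies come from. All three descend from the same glycerol stock as the original hit. If that strain acquired a second mutation, an extra chromosome or a mitochondrial defect during construction or propagation, they will probably all carry it. This matters here because some H3 and H4 substitutions disturb chromosome segregation or DNA repair, and sick strains favor compensating changes. Acetic acid tolerance also depends on many genes, including those for proton pumping, vacuolar function and energy supply. A background defect could therefore give strong sensitivity on every day and at both doses, while the histone sequence looks exactly right.

We should go ahead with one addition: rebuild each substitution you intend to report in the fresh parental strain, and spot two or three independent transformants beside a wild-type histone construct introduced the same way. Most strong hits may well hold, but I am confident that retesting the stocks alone leaves a real risk of blaming the wrong change. We would report a substitution as impairing tolerance when the sensitivity follows it into the rebuilt strains.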